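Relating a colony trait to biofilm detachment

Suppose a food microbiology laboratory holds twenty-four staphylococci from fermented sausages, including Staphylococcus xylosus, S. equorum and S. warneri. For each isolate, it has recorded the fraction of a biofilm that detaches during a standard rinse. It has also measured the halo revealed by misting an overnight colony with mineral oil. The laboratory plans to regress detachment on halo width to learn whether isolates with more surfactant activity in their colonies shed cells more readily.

The telling detail is that the collection spans several species, which may make different phenol-soluble modulins. A peptide must travel to produce a broad halo, whereas this question concerns activity among the cells. An isolate that retains its surfactant could be scored as weak, hiding a real relationship with detachment or creating a misleading one. Replication preserves that error. Low solubility is the suspected cause, but evidence on the cause and size of the bias is limited.

The regression therefore needs a predictor that does not require movement over agar. Obtain it for every isolate from at least three independent cultures.

First, inoculate duplicate plates of 1.5% tryptic soy agar with 5 µL spots and incubate them together, typically for 18–24 hours at a temperature that suits the isolates. Spray one with oil, photograph it immediately, and record the distance between the colony and halo edges.

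Next, suspend each untreated colony in 500 µL of sterile water by vortexing for 10 seconds. Deposit 20 µL on level Parafilm, photograph it one minute later, and measure its diameter. Water and 1% SDS provide the negative and positive references.

Several refinements are reasonable, although unvalidated. Equalize optical densities when colonies vary in size, and run a nonproducer extract to reveal background spreading. Express diameters as (sample − water) / (SDS − water), and resolve any plateau with twofold dilutions.

Then rank the isolates by each assay, with ties for differences within replicate error, and plot one measure against the other. Repeat discordant cases and keep their two values separate. Only an isolate negative in both counts as inactive.

Finally, regress detachment on relative spreading, allowing for species. Analyze halo width separately as a measure of surface reach. Neither predictor is a peptide concentration, and very hydrophobic peptides may partly escape extraction in water.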